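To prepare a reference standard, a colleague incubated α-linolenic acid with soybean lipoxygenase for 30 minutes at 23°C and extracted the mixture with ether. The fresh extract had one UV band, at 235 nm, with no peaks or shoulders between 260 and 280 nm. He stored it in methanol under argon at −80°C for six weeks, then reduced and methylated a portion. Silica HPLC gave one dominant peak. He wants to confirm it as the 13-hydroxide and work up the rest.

Storage in methanol causes trouble when an extract contains an allylic epoxide. The 15,16-epoxytriene from α-linolenic acid appears to be much longer-lived than leukotriene A4, and whatever survives incubation and extraction slowly forms a 1:1 pair of 9-methoxy-16-hydroxy adducts. However, that epoxide and its hydrolysis diols are conjugated trienes, absorbing near 260, 270 and 280 nm. His extract showed only a conjugated diene band before it was stored. It contains an ordinary hydroperoxide, for which methanol is suitable, and he can finish as planned.

1. He should let the vial reach room temperature before opening it, so that water does not condense inside.
2. He should measure a diluted portion at 235 nm. In a 1 cm cell, the molar concentration is the absorbance multiplied by the dilution factor and divided by about 23,000.
3. He should reduce the hydroperoxide with a small excess of triphenylphosphine, which gives the more stable alcohol without changing its position or configuration.
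4. He should prepare the methyl ester by the laboratory's normal procedure and evaporate the solvent under nitrogen.
5. He should purify the ester on silica with 0.7% isopropanol in hexane, monitoring at 235 nm, and collect the main peak.
6. He should convert a little to the trimethylsilyl ether and run GC/MS before and after hydrogenation. Cleavage beside the silylated carbon locates the hydroxyl group, and the mass shift gives the number of double bonds.
7. If the label is to specify the S configuration, he should check it on a chiral column, because silica does not separate enantiomers.
8. He should redissolve the purified standard in methanol, measure its concentration again and return it to the freezer under argon.

There is no reason to repeat the incubation or change solvents. Once its identity is confirmed, the main peak can be reported as the reduced, methylated enzyme product.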